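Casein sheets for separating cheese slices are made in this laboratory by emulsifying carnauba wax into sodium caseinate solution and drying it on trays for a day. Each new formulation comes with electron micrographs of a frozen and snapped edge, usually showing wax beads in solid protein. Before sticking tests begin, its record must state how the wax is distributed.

1. Leave the distribution unassigned for now. Fracture SEM mainly records topography and can miss wax layers adjoining protein.
2. Repeat the usual casting with wax dyed with Sudan III before emulsification, so that color identifies it.
3. Hold spare emulsion at the drying temperature for at least the drying time. Colored cream warns of separation, although it cannot predict which face will collect more.
4. Inspect cross-sections at about 200× by differential interference contrast microscopy. This is the deciding step. Look for dyed bands along both edges, including the tray side, and use a wax-free sheet to recognize optical fringes.
5. Scan each face by SEM at 1000–2500× for porous crusts or irregular coatings. View several fields, because deposits can be patchy.
6. Compare contact angle, gloss and water vapor permeability with the wax-free sheet. These only corroborate, since roughness and lipid chemistry also matter.
7. Enter "partly stratified" for bands plus internal beads, or "dispersed" for color throughout with agreeing surfaces. Evidence for hidden layers is limited, so test each formulation.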